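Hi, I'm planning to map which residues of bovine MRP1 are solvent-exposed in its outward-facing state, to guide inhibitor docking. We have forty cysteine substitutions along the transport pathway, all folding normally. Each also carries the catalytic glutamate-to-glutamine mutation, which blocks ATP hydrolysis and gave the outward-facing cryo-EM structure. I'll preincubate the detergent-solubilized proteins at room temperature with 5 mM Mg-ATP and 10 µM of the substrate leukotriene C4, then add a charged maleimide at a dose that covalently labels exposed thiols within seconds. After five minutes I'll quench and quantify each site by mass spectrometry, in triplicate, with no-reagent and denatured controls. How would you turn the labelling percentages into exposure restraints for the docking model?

Before converting anything, let's work out what a labelling percentage would mean here. Misfolding could expose buried sites, but your mutants fold normally. Native cysteines could react, but mass spectrometry separates them by site, and the denatured controls show what complete labelling looks like. Leukotriene C4 has its sulfur in a thioether, so it won't consume the maleimide.

That leaves whether the label reports the outward-facing state. The mutation blocks hydrolysis, and 5 mM ATP should keep most molecules in that state at any instant, which is what cryo-EM needs. But blocking hydrolysis doesn't stop the nucleotide-binding domains from occasionally separating, releasing ATP and closing again. In detergent at room temperature, I'd expect such reopening within seconds to minutes, though that is my judgement of this transporter family and not a rate your facts establish.

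Now compare the timescales. Your reagent labels irreversibly within seconds and stays for 300 seconds. If a molecule spends just 5% of that time facing inward, a site exposed only then gets fifteen seconds of labelling, enough to approach completion. A site exposed in the outward state also reaches completion, so the two look alike. Substrate won't prevent this, since it binds the inward-facing state preferentially and would shield only some residues. Neither control would reveal the problem, and the triplicates would agree. The risk is that you dock against a cavity assembled from two conformations.

Rates would still separate those sites, by roughly twentyfold in that example if their intrinsic reactivities are similar. So I would replace the five-minute endpoint with a quenched time course from about 0.1 to 10 seconds, using rapid mixing, and treat the denatured samples likewise. Fit each site's rate and divide by its denatured rate. Sites where most of the population labels near that reference rate get soft exposure restraints. Slow sites stay unrestrained, because burial, local charge and brief inward visits can all produce them.

I'm fairly confident the five-minute percentages would overstate outward-facing exposure, so build the restraints from those early relative rates.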